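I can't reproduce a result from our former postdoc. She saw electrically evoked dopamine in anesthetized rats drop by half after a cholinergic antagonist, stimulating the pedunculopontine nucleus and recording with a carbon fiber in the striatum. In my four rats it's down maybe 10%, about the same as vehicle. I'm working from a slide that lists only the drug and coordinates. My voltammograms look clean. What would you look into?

My first suspect is the route of delivery. She may have infused the drug into the substantia nigra or VTA, where pedunculopontine axons excite dopamine cells, and a systemic dose may not match that block. Check whether any coordinates on the slide fall about 5 to 6 mm behind bregma. Her raw files, surgery records or a short email could settle the route, dose and anesthetic.

Next comes stimulation. High current or a slightly misplaced electrode can produce clean dopamine signals through glutamatergic or passing fibers. Check the tips in your four rats, then map depth in 0.2 mm steps and use a current giving a half-maximal response. Match her anesthetic too, since isoflurane and ketamine inhibit nicotinic receptors. If it's unknown, I'd use urethane, around 1.5 g/kg IP.

If the drug is muscarinic, you may also be measuring a different response. The fast signal depends largely on nicotinic and glutamate receptors, while the muscarinic component described with chronoamperometry lasts tens of minutes and is easily lost in background-subtracted voltammetry.

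In the next rat, stimulate every five minutes until responses agree within 10%, and test three currents before and after infusing fresh drug into the ipsilateral midbrain. Reasonable starting doses are 5 µg mecamylamine or 100 µg scopolamine in 0.5 to 1 µl over two to four minutes, with recording for an hour. A drop at every current points to delivery, while a drop only at low current points to overstimulation.

Finish with 4% lidocaine through the same cannula. If that barely affects release, your cannula is off target or the stimulus is bypassing the midbrain. If lidocaine works and the antagonist still fails in three or four rats, look for her vehicle controls, because rundown alone can halve a signal.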